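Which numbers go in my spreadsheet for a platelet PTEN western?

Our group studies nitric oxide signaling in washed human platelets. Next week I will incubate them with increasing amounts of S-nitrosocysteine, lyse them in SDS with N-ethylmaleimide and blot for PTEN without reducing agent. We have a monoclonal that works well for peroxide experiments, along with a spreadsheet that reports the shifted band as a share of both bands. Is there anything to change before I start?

Accepted answer: Change the readout to disappearance of the reduced band. Your spreadsheet assumes that every form of PTEN gives equal signal. After S-nitrosocysteine, an antibody can largely overlook the oxidized molecules, so the remaining signal looks mostly reduced even when much of the protein has reacted. Good performance with peroxide does not rule this out.

At the bench, first get rid of free N-ethylmaleimide, which would otherwise consume DTT. Make three aliquots from each sample, including the unexposed platelets. They receive vehicle, ascorbate at 20 mM, or DTT at 20 mM. After 30 minutes at 25°C, protected from light, add non-reducing sample buffer with 100 mM maleimide. Run equal portions side by side on the same gel, and record a total-protein stain before probing.

In the spreadsheet, enter reduced-band intensity over total-protein stain for each lane. This denominator is crucial, since the sum of the PTEN bands can itself decrease with oxidation. Label vehicle values R and DTT values T, then calculate:

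Percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated).

Only when DTT gives complete recovery should you add a second column, which also counts resting oxidation:

Percent reversibly oxidized = 100 × (1 − R/T).

For interpretation, look at T first. It ought to be independent of dose. If it sinks, investigate platelet loss, proteolysis, irreversible oxidation and incomplete reduction. Next, see whether the summed bands weaken with treatment and recover with DTT, which reveals hidden oxidized protein. Finally, compare reductants. Rescue by DTT only argues for a disulfide, which S-nitrosothiols readily form by reacting with thiols. Rescue by ascorbate too suggests remaining S-nitrosothiol. Include a known S-nitrosothiol to prove that the ascorbate works.

This behavior is known from one antibody in rat smooth muscle, so platelets may differ, and neither formula gives absolute occupancy. Should both bands resolve and together equal the DTT signal throughout, your old spreadsheet is fine.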